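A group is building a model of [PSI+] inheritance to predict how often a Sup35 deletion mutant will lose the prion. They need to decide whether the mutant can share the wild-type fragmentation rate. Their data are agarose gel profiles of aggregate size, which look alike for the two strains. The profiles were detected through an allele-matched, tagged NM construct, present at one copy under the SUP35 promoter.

Question 1. What is the usual choice, and why is it unsafe?

Answer. Similar profiles are given one rate. However, even matched, single-copy NM can hide a size difference, so the predictions could omit a fragmentation defect.

Question 2. Which data should guide the model?

Answer. Use profiles from strains without the fragment, with matched Sup35 levels and detection by Sup35 antibody. These may or may not differ.

Question 3. When can tagged strains supply further measurements?

Answer. They can once a full-length, allele-matched tagged protein reproduces the untagged comparison in direction and approximate magnitude.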